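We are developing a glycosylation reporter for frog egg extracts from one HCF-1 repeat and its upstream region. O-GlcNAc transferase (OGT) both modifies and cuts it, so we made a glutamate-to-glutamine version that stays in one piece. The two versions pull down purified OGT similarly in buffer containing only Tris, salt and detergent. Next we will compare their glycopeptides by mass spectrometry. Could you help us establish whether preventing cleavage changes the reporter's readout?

Your pull-down buffer lacks UDP-GlcNAc, so the similar binding offers no reassurance. Glutamate substitutions reveal their tighter binding when OGT carries that cofactor. In extract, your reporter could detain OGT at the uncuttable repeat and read low for reasons unrelated to cleavage.

Repeat the pull-down with UDP-GlcNAc, for which UDP is no substitute, and include the upstream region alone to check that it recruits OGT. Above all, rebuild the reporter so that docking at the repeat fails. Restore glutamate 10 and put alanines at threonine positions 17, 19, 21 and 22. Prepare a repeat-free version too, and check that both stay whole.

For a common upstream peptide, quantify each glycoform relative to all forms, unmodified included, keeping wild-type precursor and product separate. If both new versions resemble those two, cleavage barely affects the readout, and a deficit unique to glutamine is an artifact. If both shift, lost recruitment and lost cleavage remain possible. Trapping is unproven in extracts, so repeat the comparison across batches.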